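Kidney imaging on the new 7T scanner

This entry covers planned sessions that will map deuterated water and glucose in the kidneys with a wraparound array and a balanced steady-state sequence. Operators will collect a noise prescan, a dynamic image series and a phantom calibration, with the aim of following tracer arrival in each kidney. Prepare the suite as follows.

These sessions receive at 46 MHz, where room lighting can add noise. That is known from one 7T room and head coil, so anticipate it here.

1. Get facilities' permission to use the main lighting breaker, ensuring that oxygen monitoring, ventilation, intercom and emergency lights remain available for safety.
2. Warn the participant, shut the RF door and turn the breaker off. This reduces lighting noise, some of which probably survives the normal switch.
3. Confirm that you can monitor the participant, since the room is dark.
4. Keep it off for prescans, images and phantoms so conditions match, restoring power before anyone comes out.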